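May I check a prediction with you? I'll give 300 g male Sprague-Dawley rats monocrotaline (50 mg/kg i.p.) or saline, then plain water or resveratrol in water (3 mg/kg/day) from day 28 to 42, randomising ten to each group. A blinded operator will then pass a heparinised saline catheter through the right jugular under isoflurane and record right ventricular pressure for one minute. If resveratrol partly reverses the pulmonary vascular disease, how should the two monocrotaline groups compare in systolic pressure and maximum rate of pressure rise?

Monocrotaline raises pulmonary vascular resistance, so the right ventricle hypertrophies and generates more pressure. Maximum dP/dt depends on loading and muscle mass as well as contractility, and usually rises along with systolic pressure in this model. Relieving the vascular disease should lower both.

Isoflurane depression might not cancel exactly, because sicker ventricles may tolerate it less well. To erase the difference, however, it would have to remove roughly an extra 10 to 20 mmHg from untreated rats alone. With light, matched anaesthesia and a brief recording, a modest narrowing is more likely.

The groups may also differ in which animals reach day 42. Deaths or terminal ventricular failure would remove or lower the highest untreated readings. This could understate the benefit, but survivors should generally remain markedly hypertensive. Recording deaths and right ventricular weight will help interpret unexpectedly low pressures.

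The resveratrol-treated monocrotaline rats should therefore have lower right ventricular systolic pressure and lower maximum dP/dt than those given plain water, with both probably remaining above saline control values. The lower dP/dt would be consistent with reduced pressure overload and should not be read as a weakened heart.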